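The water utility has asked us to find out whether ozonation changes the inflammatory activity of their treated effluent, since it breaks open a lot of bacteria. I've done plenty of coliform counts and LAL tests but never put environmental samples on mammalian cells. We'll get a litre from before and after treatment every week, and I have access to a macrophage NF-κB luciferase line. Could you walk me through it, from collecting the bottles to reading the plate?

I'd compare paired samples as both whole water and filtrate, since ozone may release material from bacteria as well as destroy its activity.

Collect in endotoxin-free bottles, quench residual oxidant with equal sodium thiosulfate in both, and include a field blank of endotoxin-free water. Transport on ice and process that day at BSL-2. Pass part through a low-binding 0.22 µm filter and freeze single-use aliquots at minus 80°C. Run whole water fresh, because freezing also breaks bacteria.

The day before, seed about 50,000 cells per well in white 96-well plates. Add 10 µL of sample to 90 µL of medium containing serum and gentamicin, testing neat sample and three serial fivefold dilutions in triplicate. Include the quenched blank, an LPS curve from 0.01 to 100 ng/mL, and samples spiked with midrange LPS to reveal inhibition. Keep water content equal throughout.

Incubate for 4 to 6 hours, which limits bacterial growth, then add luciferase reagent and read according to the kit. Check viability on a parallel plate, distrusting dilutions below about 80%. If signals are weak, make medium from concentrate to accommodate more sample.

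Report LPS equivalents per mL and the after-to-before ratio across at least six weeks, keeping each pair on one plate. Run your LAL alongside, but expect some disagreement, since macrophages detect more than endotoxin.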